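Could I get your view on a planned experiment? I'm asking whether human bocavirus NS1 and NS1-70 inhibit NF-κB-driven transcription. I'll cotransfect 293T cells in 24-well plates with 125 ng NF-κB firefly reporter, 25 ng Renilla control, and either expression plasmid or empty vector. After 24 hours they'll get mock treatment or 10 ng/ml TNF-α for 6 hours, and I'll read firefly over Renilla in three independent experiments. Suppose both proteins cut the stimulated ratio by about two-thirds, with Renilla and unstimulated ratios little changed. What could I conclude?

During the first 24 hours, each transfected cell accumulates viral protein, Renilla and a little firefly luciferase. TNF-α then sends NF-κB into the nucleus within roughly half an hour, and new firefly accumulates over the remaining hours, so the reading captures the intended response.

The viral proteins could conceivably reduce firefly translation, stability or activity without affecting transcription. However, they are also present in mock-treated cells, which make the same enzyme. A threefold loss of that kind should lower the unstimulated ratio too, provided it is above background, as is usual in 293T cells. A general translation block should also lower Renilla. The artefact would therefore have to be both firefly-specific and TNF-dependent, which is unlikely.

NS1 might also stress cells so that TNF-α kills them, but losing enough cells to explain a two-thirds reduction should reduce Renilla, and normalisation would largely cancel that loss.

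The supported conclusion is that both NS1 and NS1-70 inhibit TNF-α-induced, NF-κB-driven transcription when expressed in 293T cells, and that the C-terminal region missing from NS1-70 is not required. The result does not identify the step blocked or show that the same happens at the protein levels reached during infection.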